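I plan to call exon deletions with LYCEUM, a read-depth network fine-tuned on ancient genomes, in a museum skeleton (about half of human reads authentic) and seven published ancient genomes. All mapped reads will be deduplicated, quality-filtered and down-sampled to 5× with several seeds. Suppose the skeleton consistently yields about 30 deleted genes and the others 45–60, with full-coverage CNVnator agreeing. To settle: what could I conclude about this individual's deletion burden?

The detail that matters is that only about half of the skeleton's human reads are authentic, yet all mapped reads go into the analysis. The remainder presumably come from people who handled it, and they will pass deduplication and quality filters. A few percent contamination would barely affect depth, but half is enough to fill in deletions. Wherever the contaminating DNA is intact, a homozygous deletion will retain about 50% of normal depth and look heterozygous, while a heterozygous deletion will retain about 75%. At 5×, that means roughly 3.75× instead of 2.5×, which is easily lost in the noise across an exon.

This pushes towards fewer calls in the skeleton, the very pattern supposed, and could plausibly explain 30 against 45–60 if the published genomes are reasonably clean. Different seeds only resample the same mixture. CNVnator reads the same diluted depth signal, so its agreement at full coverage is not independent support.

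I could not conclude that this individual carried fewer deletions. The count describes a mixture of people, and the true burden could be entirely ordinary. I should retain only reads bearing terminal deamination damage, recheck contamination, and compare genomes with compatible library treatments after identical filtering and depth matching. That will discard much of the data, so I may need deeper sequencing or a cleaner extract. Adding 50% modern reads to the comparison genomes would show how much of the deficit contamination alone can produce.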